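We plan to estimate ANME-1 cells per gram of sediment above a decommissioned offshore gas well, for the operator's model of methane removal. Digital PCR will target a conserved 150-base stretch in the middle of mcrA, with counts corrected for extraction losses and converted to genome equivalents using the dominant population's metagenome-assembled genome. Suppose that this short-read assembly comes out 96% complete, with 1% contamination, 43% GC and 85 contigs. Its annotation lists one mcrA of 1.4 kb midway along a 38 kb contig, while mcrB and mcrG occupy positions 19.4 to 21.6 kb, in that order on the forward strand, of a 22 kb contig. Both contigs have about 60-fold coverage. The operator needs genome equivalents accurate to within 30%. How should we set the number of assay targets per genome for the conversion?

The annotation suggests one target per genome, but if there are really two, I would report double the true abundance, far outside the 30% tolerance. So I need to ask whether this assembly could hide a copy.

Completeness of 96% doesn't settle that, because it scores marker genes and would barely register a collapsed repeat. Low contamination and matching coverage make it unlikely that the contigs come from different organisms, and 43% GC at 60-fold depth gives me little reason to suspect sequencing dropout.

The gene arrangement bothers me more. In ANME-1, I would ordinarily expect mcrA just downstream of mcrB and mcrG. Here that contig stops 22 − 21.6 = 0.4 kb after mcrG, about where mcrA should be, while the annotated mcrA sits deep within different surroundings. The operon could simply be split. However, two nearly identical copies would form a repeat longer than a typical read pair spans, and the assembler could have placed the sequence at one locus and broken the contig at the other. My conserved internal assay would amplify both.

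Does the equal coverage exclude that? Doubling the depth over 1.4 kb would raise the contig average only to 60 + (60 × 1.4/38), or about 62-fold, so it does not.

I would therefore set the factor from the existing reads before converting any counts, dividing depth within mcrA by depth over the genome's single-copy genes. About 60-fold would support one target, and about 2 × 60 = 120-fold would support two. Because relatives could contribute reads to a conserved gene, I would also check that read pairs link mcrA both to mcrG and to its annotated flanks before adopting two.

I lean towards two targets per genome, with only moderate confidence, since the second copy is an inference from where a contig ends.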